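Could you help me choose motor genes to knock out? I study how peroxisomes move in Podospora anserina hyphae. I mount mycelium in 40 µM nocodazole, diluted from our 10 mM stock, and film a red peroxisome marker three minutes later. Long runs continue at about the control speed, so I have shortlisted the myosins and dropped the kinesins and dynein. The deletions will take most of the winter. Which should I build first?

What stands out is the 40 µM, a yeast-sized dose given only three minutes to act. Podospora bundles can withstand 175 µM, and clearing them at once takes about 350 µM. Your peroxisomes may still have their tracks, so keep kinesins and dynein on the shortlist until you have done the following.

1. Make a 10 mg/mL (33 mM) stock in DMSO. Reaching 350 µM then takes 10.5 µL per mL and adds about 1.1% DMSO, whereas your present stock would add 3.5%.
2. Mount hyphae expressing fluorescent tubulin at 30, 45, 90, 175 and 350 µM. Dilute freshly, look for crystals and match the DMSO in controls.
3. Take the lowest dose that removes bundles by three minutes. Labs report mixed results and the evidence is limited, so let your own images decide.
4. Film peroxisomes and tubulin together at that dose.

If runs stop and recover after washout, begin with microtubule motors. If they persist without bundles, test actin with latrunculin B before committing to myosins.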